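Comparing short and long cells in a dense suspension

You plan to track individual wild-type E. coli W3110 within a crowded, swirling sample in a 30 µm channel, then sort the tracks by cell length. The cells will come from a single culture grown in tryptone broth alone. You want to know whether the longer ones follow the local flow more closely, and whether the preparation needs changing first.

No change is needed. Length comparisons run into trouble when the long cells are made with cephalexin, which can strongly promote clumping. That calls for the Antigen 43 deletion, Δflu, at both lengths, plus microscopy to confirm dispersal.

Your lengths arise through normal growth in one drug-free culture, so there is no treatment to add stickiness. Untreated parent and mutant also have similar collective motion. Keep the wild type, bin the tracks by length, and compare each bin's alignment with the surrounding flow within the same movies.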